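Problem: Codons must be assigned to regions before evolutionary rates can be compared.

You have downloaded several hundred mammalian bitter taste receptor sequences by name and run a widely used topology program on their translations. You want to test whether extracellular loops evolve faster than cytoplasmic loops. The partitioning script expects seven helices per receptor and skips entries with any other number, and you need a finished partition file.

Likely cause: The skipped receptors may be miscounted. One overlooked helix misnumbers later loops and can swap their sides, and similar receptors invite the same error. Dropping them could remove whole subfamilies from your rate comparison. Choosing another program by its general score is no cure, since that score comes from nonredundant proteins. Profile methods are vulnerable too, however familiar the fold.

Remedy: Establish the topologies before partitioning.

1. Consult curated entries to learn how many downloads ought to have seven helices. Name searches also collect unrelated proteins.
2. Cut off any transit or signal peptides, keeping track of codon positions. Fix the end exposed by signal peptide removal as non-cytosolic.
3. Above all, measure how often each of several algorithmically different programs gets well-characterized receptors right. Cover every large subfamily and use your actual versions and settings.
4. Import experimental topology wherever a homolog has more than 40% identity and its alignment spans every helix and more than 80% of the query.
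5. Assign that evidence a weight of about 20, and each program its per-protein accuracy on a scale of 0 to 1. At every residue, compute support = weight favoring the label / total weight. Supply these values as constraints to a topology hidden Markov model.
6. Take the mean posterior probability of the best path's labels as the reliability. Treat 0.85 as a provisional threshold and adjust it using your known receptors.
7. Review unexpected counts, divided votes and unreliable calls by hand, then write the partition file.

Limits: Findings differ among laboratories, and even the order of HMMTOP and TMHMM can reverse between receptor collections without explanation. Your own scoring will show whether current versions have trouble here. The supporting evidence concerns helix counts only, so also compare loop boundaries with available structures before estimating rates.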